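Adding copper and zinc back to the enzyme SOD1 is meant to restore its natural state. I read that it can also oxidize free cysteines, which is possibly why the restored protein can fail to aggregate. The bound metals then get more credit for protection than they have earned.

Similarly, extra iron is supplied to keep oxygenase enzymes working. If their product contains an oxygen–oxygen bond, an isomer can turn up in its place, probably because free iron breaks that bond. In both cases, a helpful step rewrites the molecule under study.

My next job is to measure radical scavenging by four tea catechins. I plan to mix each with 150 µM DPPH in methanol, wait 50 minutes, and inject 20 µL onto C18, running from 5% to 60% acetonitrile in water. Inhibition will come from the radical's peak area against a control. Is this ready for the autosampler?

I too am assuming that something fragile survives its handling. If it doesn't, I will measure what the handling made. My radical is as exposed in the separation as the cysteines and peroxide are to metal, and its altered form is DPPH-H, just what the catechins produce. Losing a fixed amount from both sample and control would inflate inhibition, and I might have no control peak to divide by.

So it isn't ready. Water-rich gradients consume DPPH during the run, sometimes removing the whole peak at 1 mM. An enzymologist can leave out the iron, but I need my gradient, so I must make the loss comparatively small.

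I will inject DPPH alone from 0.5 to 3 mM under my exact conditions, and plot the ratio of radical (517 nm) to DPPH-H (330 nm). It should flatten, perhaps near 2 mM, though that figure comes from one system. Provided the detector isn't saturating, I will work above the bend, provisionally at 2.5 mM, and scale up the catechins to match.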